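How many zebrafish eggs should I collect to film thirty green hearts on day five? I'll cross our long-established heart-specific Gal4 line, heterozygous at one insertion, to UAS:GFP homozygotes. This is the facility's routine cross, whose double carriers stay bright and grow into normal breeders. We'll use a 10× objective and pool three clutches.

UAS silencing often spoils such counts, but your double carriers stay bright. The other thing to consider is days of exposure to a foreign activator, since a protein that harms its carriers removes the very animals being counted. Gal4-VPR expressed ubiquitously through Tol2 does this: 15 pg of plasmid kills nearly every embryo, while most tolerate QF-VPR. The mechanism is unknown, and the answer there is a different driver or expression pattern.

That loss involves broad, sustained expression, however. Your driver is confined to the heart, in a combination that already grows up normally, so ordinary Mendelian arithmetic applies. Half the offspring should be green, making sixty fertilised eggs enough on average. Collect about ninety to cover chance and everyday losses, and sort for green hearts on day two.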